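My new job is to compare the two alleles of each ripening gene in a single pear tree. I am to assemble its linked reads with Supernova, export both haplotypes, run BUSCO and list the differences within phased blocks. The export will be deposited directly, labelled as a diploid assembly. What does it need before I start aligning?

Extra copies cause trouble when a supposedly haploid reference presents them as separate loci, as can happen after scaffolding with a pooled megabubbles guide. My assembly is labelled diploid, and I am pairing its copies as alleles. I should therefore expect most BUSCO genes to appear twice across the two haplotypes. Dropping or purging one would discard the variation I was asked to describe. I'll keep both, report BUSCO for each, and align the allele pairs within their phased blocks as usual.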